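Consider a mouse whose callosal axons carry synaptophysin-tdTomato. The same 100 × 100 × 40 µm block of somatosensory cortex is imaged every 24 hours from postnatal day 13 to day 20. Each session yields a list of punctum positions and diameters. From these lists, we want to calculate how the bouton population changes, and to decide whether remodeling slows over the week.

Let the first stack contain N₁ puncta. Overnight, F form, E disappear, and M survivors move beyond the matching radius while remaining inside the block. Ignoring chance matches, pairing by position gives:

Apparent gains = F + M

Apparent losses = E + M

Two snapshots cannot isolate M. It is unlikely to be negligible, since developing puncta shift within minutes and may cover tens of micrometers hourly, although that distance is extrapolated. Large puncta contribute too, so filtering leaves the term in place. If M shrinks with age, turnover appears to fall even when F and E are constant.

Subtraction removes the unknown:

(F + M) − (E + M) = F − E = N₂ − N₁

Daily data therefore support a difference in counts. With detectability held constant, compute D = N/volume and report 100 × (D₂ − D₁)/D₁. In practice, this net figure also includes any imbalance in splitting, merging or boundary crossings.

Recovering identity requires displacement between frames to be small relative to punctum spacing. To study individual dynamics, therefore, shorten the interval to 30 seconds, film for up to 30 minutes at each age, and measure movement, splitting and merging directly.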